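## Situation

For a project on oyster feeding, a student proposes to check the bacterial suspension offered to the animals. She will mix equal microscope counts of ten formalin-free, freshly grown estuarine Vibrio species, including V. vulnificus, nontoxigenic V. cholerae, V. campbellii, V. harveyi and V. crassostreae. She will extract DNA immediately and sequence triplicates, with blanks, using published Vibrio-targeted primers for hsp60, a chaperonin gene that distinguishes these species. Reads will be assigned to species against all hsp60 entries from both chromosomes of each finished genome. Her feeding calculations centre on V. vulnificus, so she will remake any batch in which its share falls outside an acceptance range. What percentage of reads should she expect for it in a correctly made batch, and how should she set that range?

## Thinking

Equal counts of ten species suggest 10%, provided every cell contributes the same number of amplifiable targets. Differential growth after mixing should not disturb that, because she extracts immediately. Fixation damage is absent, fresh vibrios should lyse similarly, and the blanks cover contamination.

Gene copy number is harder to dismiss. Vibrios have two chromosomes, and I know from their genetics, rather than from your description, that several carry a second hsp60 gene on the smaller one. I believe these include V. vulnificus and V. cholerae, though the second copy is not universal. Searching both chromosomes lets her name those reads correctly, but does not convert them into cell numbers.

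If V. vulnificus alone supplied two targets, it would give 2 of 11, or 18%. If V. cholerae did too, it would give 2 of 12, or 17%, and with four such species it would give 14%. The second copies can be quite divergent, however, so the primers may amplify them poorly, which would pull the share back towards 10% or below. Growing cells also carry extra copies of genes near the replication origin. These biases would recur in all her triplicates, so tight agreement would not reveal them. A range centred on 10% could have her repeatedly discarding good batches, or reducing the very species her calculations depend on.

My provisional expectation is therefore about 15%, with considerable uncertainty about the figure but little doubt that 10% is unsafe to assume.

She should set the range from a reference mixture of her own strains. Have her prepare about five independently grown, carefully counted batches, harvested at the growth stage she will use for feeding, and put them through the identical extraction and sequencing. She should centre the range on their mean V. vulnificus share and use a 95% prediction interval from the variation between batches as its limits. Later batches are remade only if they fall outside that interval, while the feeding calculations continue to use the counted 10% of cells.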